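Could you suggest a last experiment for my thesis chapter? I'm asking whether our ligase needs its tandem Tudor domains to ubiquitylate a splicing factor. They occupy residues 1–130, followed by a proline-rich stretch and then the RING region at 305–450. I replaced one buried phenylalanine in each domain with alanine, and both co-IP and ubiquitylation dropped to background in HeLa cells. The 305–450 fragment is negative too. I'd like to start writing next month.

Neither construct removes only the Tudor domains. One leaves potentially misfolded domains attached, while the other also discards a stretch that may help bind substrate. Both could fail even if the domains are unnecessary.

Make 131–450, preserving the proline-rich stretch. Repeat both assays alongside wild type, vector and a RING-dead control, matching expression. If it works, report the domains as dispensable in this setting, despite your earlier blots. If it fails, move the boundary and test self-ubiquitylation before writing that they are required.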